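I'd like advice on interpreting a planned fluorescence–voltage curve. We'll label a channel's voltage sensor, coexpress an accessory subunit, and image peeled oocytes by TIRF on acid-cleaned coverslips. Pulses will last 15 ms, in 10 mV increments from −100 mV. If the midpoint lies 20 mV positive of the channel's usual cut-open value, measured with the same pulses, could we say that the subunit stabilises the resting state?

Your horizontal axis assumes that a surface pressed against a wall reaches the commanded voltage within a short pulse. Where charge must travel sideways through a sliver of solution, resistance is high and the voltage builds gradually. End the pulse early, and it never gets there.

The sliver in your experiment lies between oocyte and coverslip. With a charging time of around 10 ms, a 15 ms pulse delivers only about four-fifths of the step, although the electrodes show nothing amiss. You would need more positive commands to move the sensors, so the curve would shift rightwards even with an inert subunit.

To make the result interpretable, rest the oocyte on a water-rich polymer that conducts beneath it while keeping it inside the evanescent field. Making the glass less sticky doesn't ensure that space. High-molecular-weight polyethylenimine works, so don't dismiss it for resembling cationic adhesives. Apply the 750 kDa material at roughly 8.6 mg/mL in pH 7.4 saline for half an hour, wash extensively, and leave the chamber full.

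Next, use di-8-ANEPPS on coated and uncoated glass to time the underside's charging, which should be several times faster than the sensor and complete early in the pulse. If it isn't, adjust the coating or reduce the contact area. Then compare oocytes with and without the subunit, both on the cushion.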